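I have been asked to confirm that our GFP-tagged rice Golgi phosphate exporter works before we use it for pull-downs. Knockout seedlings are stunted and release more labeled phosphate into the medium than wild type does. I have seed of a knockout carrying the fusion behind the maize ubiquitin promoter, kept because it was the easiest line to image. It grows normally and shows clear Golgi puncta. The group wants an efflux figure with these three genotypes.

What would I conclude if that line still lost too much phosphate? I could not say whether the fusion works. In a knockout, phosphate apparently stays in the Golgi lumen and is secreted. In a strong overexpressor, a little transporter can reach the plasma membrane, where it probably lets phosphate out directly. The losses can be equally large, even with normal growth and mostly Golgi fluorescence. So I need different lines first.

1. I will obtain at least two independent native-promoter lines in the knockout. I will assay them beside wild type, the knockout and the ubiquitin line, measuring transcript relative to wild type.

2. I will load seedlings with tracer for about two hours, wash them cold, and follow release into medium containing unlabeled phosphate. Fractional efflux is medium counts / (medium counts + tissue counts).

3. I will repeat this with sulfate, since unchanged sulfate release argues against generally leaky roots.

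4. I will image native-promoter and ubiquitin lines at identical settings with a cell outline stain, looking for a faint rim.

5. I will compare 100 micromolar brefeldin A with solvent alone. Loss through secretion should fall, while loss through surface transporters should be less sensitive. That second prediction is untested, and the drug disturbs other trafficking, so this is only supporting evidence.

6. As a separate gain-of-function experiment, I will overexpress the fusion in wild type against an empty vector. A rise there cannot be failed rescue.

Wild-type efflux in the native-promoter lines will clear the fusion for use. If the ubiquitin line also shows high, phosphate-specific release and a rim, I will describe its protein as probably active but partly misplaced. That explanation is inferred without direct transport measurements, and not every Golgi transporter behaves this way, so step 6 has to tell me whether ours raises efflux.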